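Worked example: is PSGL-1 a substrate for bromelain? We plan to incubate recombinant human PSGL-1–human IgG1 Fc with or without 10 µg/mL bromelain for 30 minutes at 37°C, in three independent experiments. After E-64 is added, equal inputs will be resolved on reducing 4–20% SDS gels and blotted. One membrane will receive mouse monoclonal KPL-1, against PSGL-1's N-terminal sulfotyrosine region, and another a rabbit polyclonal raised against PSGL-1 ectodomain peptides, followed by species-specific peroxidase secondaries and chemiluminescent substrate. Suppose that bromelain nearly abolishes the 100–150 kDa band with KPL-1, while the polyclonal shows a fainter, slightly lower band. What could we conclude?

The obvious reading is that bromelain removes PSGL-1's N-terminal epitope, leaving a shorter protein that the polyclonal still recognises.

Because this is a fusion protein, cleavage confined to the Fc portion could also shrink the band. However, that product would keep its N-terminus and appear with both antibodies, whereas this one appears only with the polyclonal. Unequal loading cannot explain a size shift, and E-64 prevents further digestion during sample preparation. The fainter polyclonal signal fits the loss of some epitopes or additional cuts.

The first reading therefore holds: recombinant PSGL-1 is a bromelain substrate under these conditions, and cleavage removes or disrupts its N-terminal sulfotyrosine region.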